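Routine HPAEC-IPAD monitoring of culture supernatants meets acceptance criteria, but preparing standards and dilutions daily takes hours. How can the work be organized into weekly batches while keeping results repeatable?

Make standards in bulk, freeze them as single-use aliquots, and collect samples for one or two runs a week.

1. About monthly, prepare each calibration level and independent low, mid and high QCs. Freeze at −20 °C, or −80 °C if glutamine matters, since it degrades readily.
2. On each sampling day, centrifuge and filter supernatants promptly to stop metabolism, then freeze two aliquots so you have a spare.
3. On run day, thaw and mix thoroughly, because freezing leaves concentration gradients. Use one fixed dilution scheme, such as two 1:30 steps for 1:900, with a multichannel pipette or diluter.
4. Prepare enough eluent for the whole sequence, keep it under inert gas, and equilibrate until the background is steady.
5. Run a blank and a full calibration, then a check standard every ten samples, since electrode response drifts. Keep the tray at 4 to 8 °C and each culture's time course together.
6. Include a frozen pooled supernatant, diluted afresh in every batch, and chart it to reveal changes between weeks.

If you measure arginine, keep standards, dilutions and blanks in polypropylene. Unwashed glass vials can add a coeluting peak that grows even under refrigeration, making low micromolar solutions read high. Vials may differ, so include water stored in yours in the comparison below.

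Before switching, compare fresh and stored preparations over your longest planned freezer and autosampler times. Agreement within about 5 to 10%, or your existing limits, is a sensible target. Overlap each new standard batch with the old one too.

If some results drive feeding or harvest decisions, run those the same day using thawed standards, which still saves most of the preparation.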